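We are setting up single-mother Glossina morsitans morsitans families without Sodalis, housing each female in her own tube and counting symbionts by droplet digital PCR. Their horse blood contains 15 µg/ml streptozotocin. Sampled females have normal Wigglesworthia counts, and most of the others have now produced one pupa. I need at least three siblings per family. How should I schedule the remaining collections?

Expect no siblings from these mothers. Between 2.5 and 20 µg/ml, the drug shrivels ovaries and limits females to one larva while sparing Wigglesworthia, so even precise digital counts give no warning. Keep those pupae, and restart with newly emerged females on 0.5 µg/ml in every meal, which permits repeated births and gives cleared offspring. Since that dose rests on one colony, log each tube against untreated females through all three cycles. Save every pupa, breed the offspring without antibiotic, and confirm each family's clearance by PCR and culture.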